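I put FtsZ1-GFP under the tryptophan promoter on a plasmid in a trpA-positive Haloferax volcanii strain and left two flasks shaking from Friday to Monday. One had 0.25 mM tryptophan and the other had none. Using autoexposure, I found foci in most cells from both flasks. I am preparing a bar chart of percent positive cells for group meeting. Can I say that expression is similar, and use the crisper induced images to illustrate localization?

Neither claim follows, because even slight stationary-phase leakage can make a cell score positive. Reimage both flasks at identical, nonsaturating settings, and measure spot number, size and background-subtracted intensity. Expect several small spots per uninduced cell, roughly ten times dimmer than the single large induced focus.

Then dilute each culture into fresh medium, keeping its tryptophan level, and image at 0, 6, 12 and 18 hours. Uninduced spots should give way to rings and disappear by about 12 hours. Bright foci that linger are probably aggregates, so reduce or shorten induction before illustrating localization.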